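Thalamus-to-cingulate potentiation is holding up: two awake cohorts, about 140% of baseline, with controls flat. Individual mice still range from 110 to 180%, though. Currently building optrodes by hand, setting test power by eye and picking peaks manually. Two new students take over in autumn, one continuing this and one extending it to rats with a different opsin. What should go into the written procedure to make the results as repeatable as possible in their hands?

Put most of the effort into replacing your three judgment calls (optrode quality, test power and peak picking) with measurements. A range of 110 to 180% is unsurprising in awake animals, so expect some spread to remain.

- For optrodes, specify a jig, parts list and photographs, with a fixed fiber-to-electrode offset matching your successful builds to about 50 µm. Log impedance and light transmission, with pass limits for each.
- For test power, run an input-output curve at six to eight measured powers and use the one giving 40 to 50% of the maximal response. Starting near saturation shrinks potentiation, so this is my best bet for your avoidable variation. Define induction power separately.
- For analysis, script the initial slope or amplitude in a fixed window that excludes the light artifact and fiber volley. Fix the outcome period, such as 50 to 60 minutes after induction, and rerun both existing cohorts to validate the script.
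- For inclusion, require a 20 to 30 minute baseline drifting less than 10%, plus confirmed expression and placement, all judged blind to outcome.
- For the preparation, record virus lot, titer, volume, coordinates and expression time. Fix habituation, time of day and how movement or sleep is handled, since state changes evoked responses.
- For stimulation, write out every setting with units and include an oscilloscope trace of the correct output.

Give the rat student a separate version that keeps these rules but treats the numbers as starting points. In three or four pilot rats, they should re-establish coordinates, virus volume, expression time, wavelength and power. Above all, they need to check that responses follow the induction frequency with the new opsin. Even then, plasticity protocols don't always transfer between preparations, so they should confirm potentiation in the awake pilot rats, against earlier sessions with test pulses alone, before starting a full cohort. Trying that opsin in a few mice first would separate an opsin problem from a species difference.

Before you hand over, film a build and a surgery, then have each student run a mouse from the document alone while you watch. Every question they ask marks something to add.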